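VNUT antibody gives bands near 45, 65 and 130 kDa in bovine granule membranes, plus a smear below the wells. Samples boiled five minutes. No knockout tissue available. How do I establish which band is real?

Start by repeating the blot without boiling. Multipass membrane proteins often aggregate when boiled, which probably explains the smear and perhaps the 130 kDa band. Split one sample in SDS buffer with 50 mM DTT, and compare 30 minutes at room temperature, 15 minutes at 37 °C and your usual boil, loading 10 to 20 µg per lane. A band that strengthens as the smear fades is your candidate monomer.

I'd tentatively back 65 kDa. VNUT's predicted mass is in the high 40s, but it is commonly reported around 60 to 70 kDa. However, all three could be real, representing unglycosylated protein, glycosylated protein and a dimer. Digest with PNGase F, denaturing at 37 °C instead of the kit's boiling step, and include a mock digest. A shift from 65 towards 45 kDa would support that reading, although granules contain other glycoproteins.

The best evidence of identity without a knockout is a second antibody against a different epitope, after checking that both epitopes are conserved in cattle. Run HEK293 cells expressing tagged bovine SLC17A9 alongside empty-vector cells as controls, allowing for differences in glycosylation. Include a secondary-only strip, since residual bovine IgG can cross-react. Peptide blocking adds little because it also removes cross-reacting bands.

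Then blot across a sucrose gradient. A real band should track a granule membrane marker such as cytochrome b561, while one that follows mitochondria is suspect. Be particularly wary of chromogranin A and dopamine beta-hydroxylase, which are abundant and run around 70 to 75 kDa. Load a lane of soluble granule contents and wash some membranes in 0.1 M sodium carbonate. VNUT should be absent from the contents and stay in the washed pellet.

If doubt remains, send all three gel regions for mass spectrometry, ideally targeted, with intervening slices to see whether VNUT peptides peak with the signal. Alternatively, use two independent siRNAs in cultured bovine chromaffin cells, allowing several days for turnover, and see which bands fade.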